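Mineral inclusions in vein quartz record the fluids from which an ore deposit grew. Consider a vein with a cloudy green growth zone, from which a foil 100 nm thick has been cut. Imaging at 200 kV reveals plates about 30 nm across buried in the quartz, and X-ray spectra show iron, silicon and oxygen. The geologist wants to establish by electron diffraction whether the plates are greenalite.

Amorphize the host before recording the pattern you will index. Low-dose work preserves quartz, whose double-diffraction spots remain even after its own reflections are subtracted. At 200–300 kV, quartz loses crystallinity faster than greenalite. Save an initial pattern, then illuminate the whole selected area, never fully focusing, until the quartz spots become a halo near 4 Å. With a plate edge-on, require both 7.2 Å basal planes and the roughly 23 Å superlattice, since related silicates share the former. This irreversible treatment rests on experience with chert, so try a spare plate first.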